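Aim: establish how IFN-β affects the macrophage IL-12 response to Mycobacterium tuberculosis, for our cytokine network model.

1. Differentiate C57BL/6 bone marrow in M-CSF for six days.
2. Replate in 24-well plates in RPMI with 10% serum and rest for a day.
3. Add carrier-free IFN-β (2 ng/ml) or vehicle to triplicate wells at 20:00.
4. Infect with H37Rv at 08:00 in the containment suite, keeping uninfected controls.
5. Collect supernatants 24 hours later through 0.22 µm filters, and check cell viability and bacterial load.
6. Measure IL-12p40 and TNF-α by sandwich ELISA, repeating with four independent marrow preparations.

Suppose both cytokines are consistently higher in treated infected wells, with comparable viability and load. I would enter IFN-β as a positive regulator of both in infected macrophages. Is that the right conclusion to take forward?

Taking the increase as real, I want to know what it would justify entering in the model. Comparable viability and bacterial load argue against more surviving cells or a larger bacterial stimulus. Filtration may lose some cytokine, but both supernatants contain the same serum, so selective loss seems unlikely. Carrier-free protein removes one source of contamination, and treated uninfected wells should reveal any substantial direct stimulation.

The schedule matters more. From 20:00 to 08:00, treated macrophages receive twelve hours of IFN-β before meeting any bacteria. That is long enough to change receptor abundance, transcription factors and chromatin, so the two groups enter infection in different states. During infection, a macrophage's own IFN-β arrives after bacterial sensing has begun, when it can restrain IL-12 and TNF-α, partly through IL-10. Priming could therefore raise both cytokines even if later exposure lowers them. Vehicle wells do not resolve this, since they also make IFN-β once infected. A single positive link could give the model the wrong sign for precisely the feedback it is meant to describe.

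I also need to distinguish p40 from active IL-12. The p40 subunit is secreted alone, as a homodimer and within IL-23, whereas IL-12p70 requires separately regulated p35. A fold change in p40 only represents IL-12 if the proportion assembled into p70 stays constant, and interferon could alter that proportion. The parallel rise in TNF-α settles neither concern, because general priming would produce it too.

I would record only that twelve hours of IFN-β pretreatment increases p40 and TNF-α release on subsequent infection, and hold the general entry pending two additions. First, compare pretreatment with IFN-β added at infection and roughly four hours afterwards, keeping the harvest time fixed. Second, measure IL-12p70 in the same supernatants, leaving the entry labelled p40 if p70 is undetectable. I am fairly confident that an unqualified positive link risks misleading the model, though less sure that later exposure would actually reverse the effect at this dose.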